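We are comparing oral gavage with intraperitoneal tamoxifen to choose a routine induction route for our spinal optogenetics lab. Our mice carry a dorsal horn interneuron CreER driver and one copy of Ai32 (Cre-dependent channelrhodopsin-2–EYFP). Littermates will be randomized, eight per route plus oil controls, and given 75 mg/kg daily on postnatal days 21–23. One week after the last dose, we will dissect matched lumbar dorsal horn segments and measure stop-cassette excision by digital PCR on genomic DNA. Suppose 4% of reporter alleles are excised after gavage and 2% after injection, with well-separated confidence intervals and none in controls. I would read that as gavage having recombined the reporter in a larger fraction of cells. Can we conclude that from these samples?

Digital PCR on genomic DNA counts reporter alleles. Each diploid cell carries one Ai32 copy, and excision is irreversible, so the excised fraction of alleles corresponds to the recombined fraction of nucleated cells. Stronger expression in individual cells cannot raise that count, and no cell can contribute a second independently recombined allele.

Several other sources of a difference need testing. Tamoxifen-independent or germline excision would be expected in the oil controls too, and they show none. The denominator includes glia and neurons outside the driver population, which lowers both percentages. To create the result, however, that dilution would have to differ about twofold between routes. Matched segments from randomized littermates give no basis for such a systematic difference, and random dissection variation is reflected in the intervals across animals. Peritoneal irritation could not plausibly double the number of cells in the dorsal horn.

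Real recombination might also go uncounted. The excised cassette can persist as a circle in nondividing cells, but this would not affect detection of the recombined chromosomal junction, and in an assay of cassette loss it would reduce both estimates without reversing their order. The routes may differ in absorption speed, but a week allows most of the induced recombination to finish, and early events remain recorded in the DNA.

Bulk DNA does not identify the recombined cells, give the percentage of target interneurons reached, or demonstrate functional channelrhodopsin. The proposed reading depends on none of these, since it concerns only the fraction of cells with a recombined reporter.

Given the supposed results, the conclusion holds. Gavage recombined the reporter in a larger fraction of cells in the sampled dorsal horn, about 4% compared with 2% after injection.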